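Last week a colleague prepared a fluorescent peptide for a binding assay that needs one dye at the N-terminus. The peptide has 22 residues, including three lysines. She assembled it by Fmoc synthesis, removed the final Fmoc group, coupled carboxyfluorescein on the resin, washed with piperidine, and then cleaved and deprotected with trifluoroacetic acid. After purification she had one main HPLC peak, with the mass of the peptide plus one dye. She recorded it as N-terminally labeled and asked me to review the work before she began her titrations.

Her assignment is sound, and she can proceed after the usual quality checks.

A mass showing one added label leaves the site in doubt when a reagent meets an unprotected protein in solution. Even reagents meant for the N-terminus, such as 2-pyridinecarboxaldehydes, can leave persistent adducts elsewhere on some proteins, and their intended adducts can come off in storage. That situation calls for screening several reagents on each protein and checking site and stability.

Here, the dye went on before cleavage and deprotection. The lysines and other reactive side chains still carried their protecting groups, so the N-terminus was the only free amine. Excess dye was washed away before those groups came off, and the resulting amide bond is stable in ordinary assay buffers. A reagent screen or site mapping would not change her decision.

I would finish the job as follows.

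1. Confirm that the synthesis record lists the standard protected building blocks, and file it with the spectrum. Her piperidine wash has already dealt with any extra dye attached as esters to the fluorescein itself.
2. Integrate the analytical HPLC trace near 214 nm. Calculate purity as the product area divided by the total peak area, excluding the solvent front, and compare it with the assay's requirement.
3. Inspect the trace at a wavelength where the dye absorbs to make sure that no free dye remains, since it would distort the binding signal.
4. Measure the stock's absorbance in mildly alkaline buffer. Divide by the path length and the supplier's extinction coefficient to obtain the concentration, correcting for dilution.
5. Freeze small aliquots away from light, and start the titrations.

Her notebook entry can stand as written, because the order of the synthesis establishes where the dye is and the mass confirms that there is one.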